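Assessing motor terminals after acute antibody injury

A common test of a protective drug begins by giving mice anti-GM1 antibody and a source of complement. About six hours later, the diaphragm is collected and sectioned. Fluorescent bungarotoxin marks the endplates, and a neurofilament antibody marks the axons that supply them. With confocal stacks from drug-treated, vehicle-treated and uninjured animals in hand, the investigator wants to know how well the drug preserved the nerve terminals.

Judge preservation by the continuity of the terminal branches. At this early stage, damaged neurofilament can break into pieces that remain over the endplate and still stain. Intensity, coverage and counts of positive endplates all credit this debris as surviving axon, so even strong protection can go undetected.

First compare pilot injured and uninjured tissue, and fix your criteria with reference images. Select at least 100 endplates per mouse using bungarotoxin alone. Blind to treatment, classify each terminal as normal (continuous, well-defined branches), fragmented (disconnected pieces, however bright) or absent (background only). Trace doubtful breaks through the stack.

The primary outcome for each mouse is:

Percentage normal = 100 × normal / (normal + fragmented + absent).

Use mice as replicates and report all three categories. Uninjured tissue should score overwhelmingly normal, a second blinded scorer should agree, and injured groups should show similar antibody deposition.

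The supporting evidence is limited, so repeat the pilot whenever antibody, strain, dose or timing changes. Where injury clears neurofilament, signal measurement is adequate. Fragmentation itself does not establish permanent denervation.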